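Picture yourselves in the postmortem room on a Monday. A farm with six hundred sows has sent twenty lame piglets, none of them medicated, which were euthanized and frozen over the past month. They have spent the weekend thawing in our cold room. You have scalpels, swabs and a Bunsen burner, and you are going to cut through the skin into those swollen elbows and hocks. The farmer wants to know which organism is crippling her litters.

Your instinct will be to sear the skin and call it sterile. But bacteria have had time to multiply in that hair and those wrinkles, and a moment's heat misses many. Rely on it, and over half your plates may come back mixed.

So wipe off the dirt and put 70% alcohol on first. Wait until it has evaporated, get the bottle and wipes well away, and then flame for two to four seconds. Take a fresh sterile blade, go in, and rub the synovium without letting the swab touch skin. That may halve your mixed plates. The figure isn't firmly established, so keep your own tally.

Half still leaves plenty, doesn't it? That is why your first swab from each piglet comes from a normal-looking joint on the other side. Suppose Staphylococcus hyicus turns up about equally in good and bad joints. It can cause arthritis, but it also lives on skin, so its presence tells you little. A streptococcus largely confined to bad joints is far more persuasive. Even a good-looking joint can be infected, so when in doubt, get histology.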